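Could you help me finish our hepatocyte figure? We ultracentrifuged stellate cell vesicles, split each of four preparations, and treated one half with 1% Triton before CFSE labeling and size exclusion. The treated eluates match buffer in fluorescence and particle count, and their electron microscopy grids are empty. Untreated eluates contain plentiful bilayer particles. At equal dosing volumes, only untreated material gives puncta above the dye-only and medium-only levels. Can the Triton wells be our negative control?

Yes, use them as planned. A detergent control misleads when surviving vesicles or labeled protein aggregates come through the column and reach the cells. Your treated eluates have buffer-level fluorescence and particle counts, with nothing on the grids, so that material is gone.

Set one threshold from the blanks, measure fluorescent area, and report 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval across the four preparations. Show the eluate measurements beside the images, and state that the signal comes from a detergent-sensitive source, consistent with vesicles.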